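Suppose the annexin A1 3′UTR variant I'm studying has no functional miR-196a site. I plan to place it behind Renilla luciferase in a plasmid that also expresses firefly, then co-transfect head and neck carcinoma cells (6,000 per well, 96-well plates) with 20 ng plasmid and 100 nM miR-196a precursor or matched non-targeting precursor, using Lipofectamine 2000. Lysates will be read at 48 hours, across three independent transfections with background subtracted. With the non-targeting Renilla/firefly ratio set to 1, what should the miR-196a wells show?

Let's start with what the precursor does. Its guide strand is loaded into Argonaute and represses transcripts carrying a suitable site. We have supposed that this UTR has none, so any shift in Renilla/firefly must come from something else in the well.

Could 100 nM of small RNA lower the signal by itself? It is a generous dose, and it can compete with endogenous microRNAs for Argonaute and with the plasmid for lipid. Lipofectamine also stresses cells, particularly at only 6,000 per well. But our control receives the same lipid and the same amount of matched RNA, so those burdens are already in the value we set to 1. Both luciferases come from one plasmid, so differences in delivery, cell number and lysis largely divide out. The medium, plastic and substrates are also shared, and have no way to distinguish the two RNA sequences.

That leaves effects particular to miR-196a. It could alter growth through its cellular targets, indirectly affect one promoter, or pair weakly with a luciferase coding sequence. To mimic convincing targeting, it would need to lower Renilla by roughly a quarter or more relative to firefly. Changes in growth or general translation affect both enzymes similarly, and short matches in coding regions usually repress poorly because ribosomes displace Argonaute. Nothing here points to a selective effect that large.

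So we expect the miR-196a wells to show a normalized Renilla/firefly ratio of about 1, indistinguishable from the non-targeting wells within ordinary scatter of roughly 10 to 20%. Repression of a wild-type UTR reporter run alongside would confirm that the precursor was active and that the flat result reflects the missing site.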